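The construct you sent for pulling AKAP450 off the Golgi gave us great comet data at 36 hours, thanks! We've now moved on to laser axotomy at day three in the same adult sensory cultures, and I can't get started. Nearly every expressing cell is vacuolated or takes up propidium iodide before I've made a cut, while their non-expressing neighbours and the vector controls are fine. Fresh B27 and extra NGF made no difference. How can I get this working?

The construct itself is most likely killing the cells. This AKAP450 (AKAP9) fragment suits readouts at about 24 to 36 hours, but longer expression reduces viability in adult sensory neurons, possibly because it accumulates at the Golgi. Healthy neighbours and vector controls point away from the medium and the transfection, and more supplements are unlikely to help.

I'd try these in order:

1. Switch to CRISPR. Deliver fluorescently marked Cas9 and guide at dissociation, with a non-targeting control. In adult rat neurons this can lower AKAP450 by 48 hours, but confirm by staining. The catch is that knockout blocks axon initiation, so you may have few axons to cut, and those may belong to unedited cells. If initiation answers your question, simply film from 24 to 64 hours.

2. Perturb later if you need established axons. Induce Cas9 after outgrowth, or put the fragment under doxycycline control and induce 12 to 24 hours before cutting, starting with 100 to 500 ng/ml. Induction may not avoid the toxicity, so check survival. Include a constitutive marker and a doxycycline-treated vector control. Lipofection on day two avoids cloning, but is inefficient in adult neurons.

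3. Express less. Try a half and a quarter of the plasmid, keeping total DNA constant with empty vector, and choose dim cells. A weaker promoter is better if the survivors are still very bright.

4. Cut earlier, at 30 to 36 hours, with 6 to 12 hours of follow-up. This is a long shot, since axons often only start at 24 to 30 hours and the cells must stay healthy throughout.

One prep should tell you which you need. Plate the knockout, the three fragment doses and their controls, and score axons, vacuoles and propidium iodide at 24, 36, 48 and 72 hours. Stain sister coverslips for GM130 and endogenous AKAP450, using an antibody that doesn't recognise the fragment. If a lower dose displaces AKAP450 and spares the cells through your follow-up, use it. Otherwise use knockout or shRNA, with short fragment experiments to tie the effect to the Golgi pool.

Keep uncut expressing cells in each axotomy dish, so that you don't mistake dying for failure to regenerate.

Your comet data fall within the usual window, but check the 36 hour viability before finalising them. If those cells are healthy and the effect holds in dim expressers, that result is on firm ground.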